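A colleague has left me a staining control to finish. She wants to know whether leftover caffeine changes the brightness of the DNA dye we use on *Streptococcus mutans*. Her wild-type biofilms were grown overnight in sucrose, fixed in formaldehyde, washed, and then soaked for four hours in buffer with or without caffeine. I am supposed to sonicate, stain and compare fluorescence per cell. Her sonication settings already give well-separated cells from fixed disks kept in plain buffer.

These biofilms were fixed before they ever saw caffeine. Had they been alive during those four hours, I would expect them to toughen, apparently by making more of the lectin that attaches cells to matrix glucans. I would then have to choose the sonication time on the most resistant treated disks to avoid losing cells in clumps. Fixed cells cannot mount a stress response or make new protein, so that reason to recalibrate is absent. Her settings will do for both sets.

I will sonicate each disk in the same volume, match the cell densities, and stain with one dye concentration for one length of time. I will keep her normal rinses, since the aim is to reproduce our real carryover. Alternating between groups, I will image at a constant exposure below saturation, segment cells as usual and subtract local background.

Each disk will contribute one median intensity to the comparison. A consistent difference will point to caffeine interfering with the stain.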